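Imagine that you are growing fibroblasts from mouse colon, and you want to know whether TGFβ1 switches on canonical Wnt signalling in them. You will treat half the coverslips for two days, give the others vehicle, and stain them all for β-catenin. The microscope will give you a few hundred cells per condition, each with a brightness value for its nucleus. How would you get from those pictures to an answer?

Brightness alone won't get you there. In human CCD-18Co intestinal fibroblasts, two days of TGFβ raises β-catenin in nucleus and cytoplasm alike without activating canonical Wnt transcription. Labs differ on this, so test your mouse cells. Outline both compartments, subtract each one's secondary-only background, and divide the nuclear mean by the cytoplasmic mean. That cancels a proportional rise across the cell. Measure AXIN2 mRNA too, and make sure both readouts respond to positive controls. If AXIN2 rises, activation is likely, so confirm it with a TOP/FOP reporter. If only brightness rises, report accumulation without detectable activation.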